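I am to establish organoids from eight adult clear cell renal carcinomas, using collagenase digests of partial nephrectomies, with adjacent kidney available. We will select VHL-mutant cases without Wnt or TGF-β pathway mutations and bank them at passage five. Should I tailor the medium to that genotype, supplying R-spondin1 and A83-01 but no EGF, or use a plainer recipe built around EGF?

The tailored option uses a list of mutations to decide what a mixed population gets fed. But a mutation tells me that a pathway is altered, which is different from telling me what the cell can live without. If the inference is wrong, I may deprive the cells I want while supporting their neighbours, and each passage can compound the difference.

Here the neighbours are normal tubule cells in the digest. VHL loss induces autocrine EGFR ligands, so withholding EGF sounds selective, yet nearly all these tumours still need it added. They also form organoids without R-spondin1 or A83-01, both of which help normal kidney. The reason is unknown, and I couldn't have deduced it. The first recipe could leave me with failed cultures or a bank of normal epithelium.

I'll take the plainer one, keeping EGF at 50 ng/mL and omitting R-spondin1 and A83-01 from the first plating. The base will be Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide and 10 µM SB202190, plus 10 µM Y-27632 for dissociation and the first week. On the earliest specimens I'll also withdraw factors singly from rich medium, in tumour and adjacent kidney side by side, looking for omissions that hurt only the normal cultures. Before banking, I'll check that each line retains its parent's VHL mutation and 3p loss.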